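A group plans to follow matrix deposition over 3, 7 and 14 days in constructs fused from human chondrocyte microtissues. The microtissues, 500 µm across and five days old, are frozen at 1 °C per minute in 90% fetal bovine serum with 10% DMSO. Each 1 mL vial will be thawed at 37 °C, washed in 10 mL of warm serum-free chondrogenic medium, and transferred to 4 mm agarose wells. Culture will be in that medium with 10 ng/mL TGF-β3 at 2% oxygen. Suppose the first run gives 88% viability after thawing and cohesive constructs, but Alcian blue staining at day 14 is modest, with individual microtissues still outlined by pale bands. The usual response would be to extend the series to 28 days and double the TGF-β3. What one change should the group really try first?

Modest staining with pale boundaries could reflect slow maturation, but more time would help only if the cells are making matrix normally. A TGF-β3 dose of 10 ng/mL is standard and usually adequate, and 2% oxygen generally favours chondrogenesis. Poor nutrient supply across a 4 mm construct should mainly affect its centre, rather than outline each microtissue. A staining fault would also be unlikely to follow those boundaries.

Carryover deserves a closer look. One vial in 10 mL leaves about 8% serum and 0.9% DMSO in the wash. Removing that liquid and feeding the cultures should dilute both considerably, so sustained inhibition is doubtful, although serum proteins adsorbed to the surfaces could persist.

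The speed of that dilution matters as well as what it leaves behind. Freshly thawed tissue goes from 90% serum to about 8% in one step, while also losing its DMSO, and then into none. The outermost cells meet that change first, and they later form the junctions. They are a small enough minority that 88% overall viability cannot vouch for them.

This makes the wash a suspect, but it does not show that losing protein does harm. That part was observed experimentally and could not be worked out from the protocol. Direct transfer into serum-free medium can kill surface cells and leave pale seams that persist through two weeks of culture, whereas lowering protein gradually largely prevents it. Oncotic shock is the suspected cause, and the evidence is narrow.

The first change should therefore be the wash. Each vial should go into 10 mL of warm, DMSO-free medium containing 90% serum, then spend five minutes each in 50% and 10% serum. A final serum-free wash will limit carryover. Part of the batch should receive the old wash, with confocal live/dead imaging of the surfaces and Alcian blue staining at day 14 to compare them. Culture time and TGF-β3 should stay as planned.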